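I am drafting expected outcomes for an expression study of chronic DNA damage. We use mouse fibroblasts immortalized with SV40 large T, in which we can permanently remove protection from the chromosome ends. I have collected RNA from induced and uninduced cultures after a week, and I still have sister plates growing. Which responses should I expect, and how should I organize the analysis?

Expect clear induction of p53 target genes, with Cdkn1a prominent, and expect proliferation to stop. It is easy to write off this pathway because large T inhibits p53. However, the gene remains, and persistent signaling from many chromosome ends probably activates more p53 than large T can restrain.

1. Check that your line has not also lost functional Trp53. The prediction assumes inhibition alone, together with severe, lasting damage.
2. Verify loss of the protective protein, and seed a colony assay from the sister plates. Cells that escaped induction can take over and weaken the signal.
3. Measure Cdkn1a and Mdm2 by quantitative PCR against uninduced cultures. The evidence is too narrow to supply a fold change in advance, especially for Mdm2.
4. Sequence the RNA, rank genes by their signed test statistic, and test the Hallmark p53 set and a senescence set for enrichment. Look for Mdm2 and Gdf15 to agree with Cdkn1a, which other pathways can also raise.

Complete these checks before you explain any missing response by saying that p53 was inactive.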